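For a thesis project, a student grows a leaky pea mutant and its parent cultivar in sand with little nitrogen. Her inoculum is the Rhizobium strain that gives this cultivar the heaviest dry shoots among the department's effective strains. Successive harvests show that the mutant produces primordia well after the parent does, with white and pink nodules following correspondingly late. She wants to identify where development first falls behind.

Question 1: When can a leaky mutant appear to fail misleadingly early?

This can happen when a poorly matched rhizobium adds to its delay, even though the parent nodulates on time.

Question 2: Does that concern apply to these peas?

It does not. Wild-type shoot dry weight under low nitrogen is how partners are ranked, and hers already leads a set of effective strains.

Question 3: How should she proceed?

She should compare mutant and parent counts at each harvest as usual, find the first stage that differs, and report delayed primordium formation with the named strain.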